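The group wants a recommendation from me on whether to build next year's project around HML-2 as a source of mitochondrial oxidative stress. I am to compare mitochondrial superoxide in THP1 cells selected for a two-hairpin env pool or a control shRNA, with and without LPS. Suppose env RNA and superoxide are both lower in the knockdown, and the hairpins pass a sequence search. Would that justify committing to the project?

I should measure other endogenous retrovirus families in these cells before recommending a project built on HML-2. There is an HML-2 env pool, and there may be more, that also lowers HERV9NC, HERVK3 and HERV4 RNA in THP1 cells despite passing a search that allows one mismatch. If ours behaves that way, lower env and lower superoxide would look just as convincing, and we could spend a year on the wrong family.

1. I will choose about five other families that our cells express. Some must be distant from HML-2, because checking only close relatives could miss a broad decrease.
2. I will align and cluster the sequences within each family, put primers in the least variable region of each cluster, and confirm that they cannot amplify HML-2. Otherwise the intended knockdown could masquerade as a drop in another family.
3. I will begin with the cDNA made to validate the knockdown, covering three biological replicates of both lines, with and without LPS. Controls without reverse transcriptase will show whether genomic copies contribute signal.
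4. I will decide beforehand how large a drop would matter, normalize to stable reference genes, and calculate each family's ratio of knockdown to control with a confidence interval. A few unchanged host transcripts cannot substitute, since CXCL1 and CXCL10 RNA can stay level while these families fall.
5. If every interval excludes that drop, I will call the knockdown specific among the families measured. A wide interval means I need more replicates.
6. If any family falls, I will repeat with each hairpin separately. Where one lowers other families and an equally effective one does not, I will replace the first and measure superoxide again.

I will back the HML-2 project if the superoxide change holds with a knockdown that spares the panel. If other families keep falling, my memo will report a knockdown of several families and advise against committing the year to HML-2 alone.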